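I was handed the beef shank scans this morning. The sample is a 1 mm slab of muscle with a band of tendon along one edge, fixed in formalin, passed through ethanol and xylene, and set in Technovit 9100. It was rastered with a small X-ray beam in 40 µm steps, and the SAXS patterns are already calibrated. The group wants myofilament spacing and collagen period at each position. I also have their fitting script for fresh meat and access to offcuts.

Before I reuse that script, I need to consider what the whole preparation leaves behind. My instinct says that tendon is tough and will keep its peaks. Ethanol alone would point the same way, since it wipes out muscle peaks and spares some collagen orders. Neither argument predicts the outcome of embedding. In Technovit 9100 the collagen series can disappear completely, while the myofibril (1,0) and (1,1) peaks remain, broader and at about 1.4 times their native q. The script would be searching in the wrong places.

I will start with the offcuts. An unprocessed one will tell me whether this meat had lattice peaks at all, and one withdrawn after xylene will show whether any loss preceded the resin.

The change that matters most is dividing the reference positions by 0.7. If they are near 0.17 and 0.30 nm⁻¹, I will start around 0.25 and 0.43 nm⁻¹. That factor has little replication behind it, so I will refine the starts on summed equatorial sectors from a trial patch of this slab. Then I can fit each pixel with two Gaussians and a background, leaving plenty of freedom in centre and width. I will trust the assignment if the centres differ by a factor near √3 and the intensity lies perpendicular to the fibres. My map of d = 2π/q will be labelled as altered by processing.

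For the tendon, I will sum meridional profiles and look at q = 2πn/D for D of 64–67 nm. If peaks are there, I will fit the fifth and sixth, avoiding the third because of muscle overlap. An unusually strong sixth relative to the fifth would suggest dehydration.

If the sum is smooth, I will neither fit collagen nor use it as a mask. I will explain that this says nothing about collagen content or health, and request a formalin-only offcut for the period.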